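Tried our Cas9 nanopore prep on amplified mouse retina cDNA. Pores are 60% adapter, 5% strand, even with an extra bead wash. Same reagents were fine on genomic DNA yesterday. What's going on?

Most likely, adapter is attached to your off-target cDNA, so washing cannot remove it. Dephosphorylation blocks only the 5′ side of each end. The 3′ hydroxyl apparently still gets A-tailed and joined to the adapter's phosphorylated strand, leaving the motor-bearing strand unjoined, so the pore sees only adapter. Genomic DNA gets away with this because, at 30 kb, it has about twenty times fewer ends per microgram than 1.5 kb cDNA.

Block the 3′ ends first. Incubate 2 µg of cDNA with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer for two hours at 37 °C. Inactivate (75 °C, 20 minutes), bead-purify, dephosphorylate and cut. Cas9 stays bound and shields one cut end, so digest it with a thermolabile protease and heat-inactivate before tailing. Compare blocked and unblocked aliquots on a used flow cell, where blocking should nearly eliminate the adapter state. Reducing input should also lower the background, but costs target molecules.

The other candidate is too few cut targets. Guides designed for genomic DNA may sit in introns or across exon boundaries, and your genes may be weakly expressed. Check the guides against retinal transcripts first, then run qPCR across the sites on cut and uncut cDNA to measure abundance and cleavage. Also make sure you washed with Short Fragment Buffer, since Long Fragment Buffer depletes molecules below about 3 kb.

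If you need data soon or your targets are rare, use hybridization capture or targeted PCR followed by an ordinary ligation library. Your cDNA is already amplified, so there are no native modifications to lose.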